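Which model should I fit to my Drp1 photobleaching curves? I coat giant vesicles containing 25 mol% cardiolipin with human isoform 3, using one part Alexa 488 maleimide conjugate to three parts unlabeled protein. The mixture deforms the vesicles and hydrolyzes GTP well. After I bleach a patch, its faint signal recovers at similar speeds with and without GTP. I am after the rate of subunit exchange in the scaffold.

Best answer: Recovery curves come only from labeled molecules, whereas deformation and hydrolysis can come entirely from unlabeled ones. Around one Alexa 488 per monomer on native cysteines can wipe out lipid stimulation, so you may be timing an inactive bystander. Reports are mixed across labs, so check your conjugate before fitting anything.

Run it without any unlabeled Drp1 in a malachite green assay, with wild type in parallel. Use 1 µM protein and 1 mM GTP at 37 °C in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂. Measure rates with and without 100 nm liposomes (100 µM lipid, 25:75 cardiolipin:DOPC). A stimulated-to-basal ratio near one disqualifies it, and absolute rates matter too. It must also remain on cardiolipin tubes after ten minutes alone and a wash.

Alternatives need the same tests. BODIPY-FL iodoacetamide can spare stimulation, but watch for aggregates. Monomeric EGFP costs activity at both ends, with no agreed winner. A C-terminal fusion mixed 1:1 with unlabeled protein is a reasonable start for repeating your bleaches.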